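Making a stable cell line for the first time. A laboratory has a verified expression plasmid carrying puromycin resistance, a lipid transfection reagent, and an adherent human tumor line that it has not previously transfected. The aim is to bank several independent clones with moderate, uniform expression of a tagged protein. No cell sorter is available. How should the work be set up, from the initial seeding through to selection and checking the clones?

I would transfect, select a puromycin-resistant pool, and clone it by limiting dilution, allowing two to three months. First run a kill curve at 0.25 to 10 µg/mL and choose the lowest dose that kills all cells in three to five days. Meanwhile, test a few lipid ratios with a GFP plasmid.

Seed a six-well plate for 70 to 80% confluence at transfection. Give three wells 2.5 µg DNA each, typically with 5 to 7.5 µL lipid, and keep an untransfected control. Linearizing within the bacterial backbone helps the cassette integrate intact. At 48 hours, split about 1:10 into puromycin and refeed every two to three days for two weeks. Keep the three pools separate to guarantee independent clones, and freeze some of each.

Plate two 96-well plates per pool at 0.5 cells per well, and mark wells with single colonies early. If cells grow poorly alone, add 30% filtered conditioned medium or pick colonies from sparse dishes with cloning rings.

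Screen 24 to 48 clones by immunofluorescence for uniformity and localization, since resistance does not guarantee expression, then confirm size and level by western blot. Bank three to six mycoplasma-negative clones early, maintain them in half-dose puromycin, and recheck expression after ten passages. If transfection yields almost no colonies, switch to lentivirus.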